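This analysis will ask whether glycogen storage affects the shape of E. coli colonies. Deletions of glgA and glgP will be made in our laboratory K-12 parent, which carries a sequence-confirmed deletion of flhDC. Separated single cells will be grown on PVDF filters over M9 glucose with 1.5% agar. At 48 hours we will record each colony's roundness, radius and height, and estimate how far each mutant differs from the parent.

We will keep the existing parent and compare both mutants directly with it. The choice would need more thought if it had flagella. A motile K-12 strain can grow from single cells into lopsided colonies on filters even over hard agar, and the resulting scatter can mask differences between genotypes. A ΔfliC background, which lacks flagellin, is the normal default for that reason.

Our parent, however, lacks FlhDC, the master regulator required for flagellar gene expression. Neither it nor its derivatives build flagella, so deleting fliC would remove no filament and would only add a round of strain construction.

All three strains will be grown together in each of three independent runs, with founder separation confirmed under the microscope. Colonies that touch a neighbour or the filter edge will be excluded before genotypes are revealed. We will average each measurement within a filter and fit a linear model with genotype and run as factors. Each mutant's difference from the current parent will be reported with a 95% confidence interval.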